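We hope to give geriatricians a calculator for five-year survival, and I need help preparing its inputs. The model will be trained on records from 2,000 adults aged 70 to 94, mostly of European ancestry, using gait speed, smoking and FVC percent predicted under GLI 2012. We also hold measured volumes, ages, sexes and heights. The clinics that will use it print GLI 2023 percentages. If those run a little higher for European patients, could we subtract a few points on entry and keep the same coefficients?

A fixed subtraction will move some of your oldest patients the wrong way. At average height, GLI 2023 predicted FVC exceeds all four GLI 2012 group predictions after about 78 in women and 91 in men, and earlier in taller people. These patients lose percent predicted on switching, even with European ancestry. Predicted relative decline is also about a quarter to a third slower over ages 65 to 95, so the discrepancy changes with age. How much this alters survival estimates is untested.

1. Calculate both predictions for every training record. Compare volumes and annual change as a percent of predicted FVC across age, sex and height.
2. Convert each input: GLI 2023 percentage = GLI 2012 percentage × GLI 2012 prediction / GLI 2023 prediction.
3. Fit the model to the converted values.
4. Repeat the fit with GLI 2012 Other, the four-group average, which retains the older age trajectory and needs no ancestry assignment.

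Report both fits, and give the clinics the coefficients trained on GLI 2023, with no subtraction.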